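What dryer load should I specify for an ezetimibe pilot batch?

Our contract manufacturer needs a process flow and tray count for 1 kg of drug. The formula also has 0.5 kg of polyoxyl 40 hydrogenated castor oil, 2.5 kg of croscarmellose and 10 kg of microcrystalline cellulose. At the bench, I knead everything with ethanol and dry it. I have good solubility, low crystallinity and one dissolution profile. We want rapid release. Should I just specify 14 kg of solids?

You may need to dry only 4 kg, because the cellulose is probably better added afterwards. Settle that before reserving trays.

Drying a drug solution with microcrystalline cellulose can retard or accelerate release compared with dry blending. With ezetimibe, you could lose around half your early release, and increasing the surfactant is unlikely to restore it. Good solubility and low crystallinity do not rule this out, and a lone profile cannot rank the routes.

Try this at the bench first.

1. Dissolve one part drug and your 0.5 parts surfactant in minimal ethanol.
2. Knead that into 2.5 parts croscarmellose, leaving out the cellulose.
3. Dry at 40 °C for a day and sieve to roughly 0.3–0.85 mm.
4. Blend in your ten parts of dry cellulose. Check that Carr's index, 100 × (tapped density − bulk density) / tapped density, is around 20% or less.
5. Prepare a dry blend, plus your current version with the same composition and granule sieve fraction.
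6. Compare early dissolution in triplicate. Suitable starting conditions are paddles at 50 rpm in pH 4.5 buffer with 0.45% sodium lauryl sulfate, including a ten-minute sample.
7. On the best route, use early dissolution to adjust the surfactant within 0.25–0.75 parts.

If your current version is equally soluble but slower, a matrix effect is possible. Look for aggregates by electron microscopy and for increased cellulose crystallinity, estimated as 100 × (I22.5 − I18) / I22.5 from diffraction intensities at those 2θ angles with copper radiation. Neither sign proves the cause.

Don't skip the comparison, because laboratories do not all find the same ranking. It may also shift with surfactant-free medium, soluble fillers, less cellulose or finer granules.

If late addition wins, size the trays for about 4 kg of solids plus ethanol, and put a 14 kg blending step after sieving.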